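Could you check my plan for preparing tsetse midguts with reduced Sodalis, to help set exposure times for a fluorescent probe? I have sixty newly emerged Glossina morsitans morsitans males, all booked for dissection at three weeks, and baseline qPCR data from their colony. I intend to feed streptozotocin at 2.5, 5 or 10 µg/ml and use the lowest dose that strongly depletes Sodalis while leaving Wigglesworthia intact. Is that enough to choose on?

Your flies are males destined for dissection, so your criterion is sufficient. These concentrations cause trouble in breeding females, whose ovaries atrophy and whose deposition stops after one cycle despite normal Wigglesworthia. Founding a line therefore calls for continuous feeding at 0.5 µg/ml, but your slides require neither ovaries nor offspring.

Run the series alongside untreated males of the same age. Divide each symbiont's genome copies by host genome copies, take the lowest dose that meets your target, and check tissue quality as you normally would before imaging.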